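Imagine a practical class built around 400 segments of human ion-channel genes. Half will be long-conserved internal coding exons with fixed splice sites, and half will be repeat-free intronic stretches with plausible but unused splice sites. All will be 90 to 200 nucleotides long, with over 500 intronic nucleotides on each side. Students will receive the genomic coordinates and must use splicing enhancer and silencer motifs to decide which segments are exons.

**1. How do these segments arise, and why does counting their motifs fall short?**

Introns contain many splice-site lookalikes, which bracket unused "pseudo-exons". Real human coding exons average more enhancers and fewer silencers than these, while their flanks show the reverse. Counting only inside the segment discards that second signal.

**2. What should students calculate?**

Use the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers, separately on the sense strand. De is the fraction of positions covered in the segment, trimmed by 3 nucleotides at each end. Di is that fraction in two pooled 100-nucleotide flanks, skipping the 20 nucleotides before the segment and the 6 after it. Calculate (De − Di) / max(De, Di), or zero if both are zero.

**3. How should they make their calls?**

Enhancer scores above +0.136 or silencer scores below −0.216 favor an exon. Each is about 70% accurate on balanced human sets like this. Silencers gain most over exon-only counting, roughly ten points against a few, so students should start with them.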